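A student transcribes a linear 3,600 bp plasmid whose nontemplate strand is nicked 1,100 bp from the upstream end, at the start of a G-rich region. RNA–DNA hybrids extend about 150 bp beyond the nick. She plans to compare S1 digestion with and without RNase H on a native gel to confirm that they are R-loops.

**Will removing the RNA restore the duplex?**

It may not. The loose nontemplate strand can fold, apparently into hairpins, leaving the template bare. RNase H can therefore increase S1 cleavage.

**How should she test this?**

She should add both enzymes together, using an S1 dose that barely cuts nicked, untranscribed DNA, alongside single-enzyme, unnicked and untranscribed controls.

**Which products would indicate a gap?**

Besides full-length DNA, she should find a sharp 1,100 bp fragment ending at the nick and a smear near 3,600 − 1,100 − 150 = 2,350 bp.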